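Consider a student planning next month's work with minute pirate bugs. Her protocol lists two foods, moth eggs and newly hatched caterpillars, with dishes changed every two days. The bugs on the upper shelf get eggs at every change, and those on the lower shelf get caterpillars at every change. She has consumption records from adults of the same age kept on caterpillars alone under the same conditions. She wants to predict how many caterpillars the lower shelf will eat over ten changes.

Records like hers are produced by predators living on a poor food with nothing better to fall back on. Such animals stay hungry, and their consumption reflects it. So we ask whether the new animals will be in the same state.

When would they not be? If the same individuals received rich eggs every other period, they could largely wait out the caterpillar days, apparently on reserves. They might then eat only about a third as many per period, although that figure is thinly supported and would need a pilot.

But look at who gets what. The eggs all go to the upper shelf. No bug on the lower shelf receives them, so those bugs live just as the baseline animals did, and her records apply directly.

She should multiply the recorded consumption per dish per two days by the number of dishes and by ten, with no discount. She then offers a surplus, rears enough to cover everything offered, and counts survivors at each change, using predator-free dishes to correct for background losses.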